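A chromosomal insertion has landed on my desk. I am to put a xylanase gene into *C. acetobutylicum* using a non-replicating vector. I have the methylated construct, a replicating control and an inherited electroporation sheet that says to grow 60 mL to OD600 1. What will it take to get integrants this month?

Integration is rare, so cells that dense will probably leave me with empty plates. The main fix is to stop growth at OD600 0.2–0.25. I will get enough biomass by growing 320 mL instead of waiting longer, wash twice in cold anaerobic sucrose-phosphate buffer and finish in 1.6 mL. Efficiency might rise a thousandfold, yet I should still expect only 10–20 integrants. Not every lab sees the benefit, so I will pulse my replicating control into both the old and new preparations before spending the construct.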